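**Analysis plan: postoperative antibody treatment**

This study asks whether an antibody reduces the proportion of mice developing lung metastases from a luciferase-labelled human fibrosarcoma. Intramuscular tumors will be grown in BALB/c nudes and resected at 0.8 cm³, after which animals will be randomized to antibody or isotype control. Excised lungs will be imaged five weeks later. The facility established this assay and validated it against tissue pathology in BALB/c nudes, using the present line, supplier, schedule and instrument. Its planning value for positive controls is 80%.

The primary endpoint will be the proportion of mice with luminescent lungs. A historical imaging rate can mislead when carried into a different strain, where metastases may be similarly frequent but too small to detect. Such a move would require scoring and powering on histology. Here the assay was validated with these cells in this very host, so the established endpoint and planning value apply.

Sample size follows n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)², with control proportion a = 0.80, treated proportion b = 0.40 and mean m = 0.60. This gives 23 evaluable mice per arm for 80% power at two-sided 5% significance. Each arm will enroll 26 to cover losses.

A blinded reader will apply the facility's existing threshold. Arms will be compared by a two-sided test of proportions, and the risk difference will be reported with a 95% confidence interval.

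Because laboratories report differing imaging performance across hosts, the analyst will check concurrent controls against facility records, and any other site adopting this plan should confirm detection locally.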